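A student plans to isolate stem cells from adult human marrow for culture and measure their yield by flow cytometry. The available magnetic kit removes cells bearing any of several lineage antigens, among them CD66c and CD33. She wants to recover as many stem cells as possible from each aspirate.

**The usual approach is to deplete immediately, assuming only mature cells bind. Why is that risky?** In second-trimester fetal liver, CD66c and CD33 mark much of the CD34+ population, perhaps including stem cells. That warrants checking marrow.

**What should she measure?** She should stain undepleted cells for each antigen separately and find the fraction of live CD34+CD38−CD45RA−CD90+CD49f+ singlets carrying either.

**Which cocktail should she use?** She should use one lacking both antibodies until that fraction proves negligible in two donors and a small trial depletion gives good recovery.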